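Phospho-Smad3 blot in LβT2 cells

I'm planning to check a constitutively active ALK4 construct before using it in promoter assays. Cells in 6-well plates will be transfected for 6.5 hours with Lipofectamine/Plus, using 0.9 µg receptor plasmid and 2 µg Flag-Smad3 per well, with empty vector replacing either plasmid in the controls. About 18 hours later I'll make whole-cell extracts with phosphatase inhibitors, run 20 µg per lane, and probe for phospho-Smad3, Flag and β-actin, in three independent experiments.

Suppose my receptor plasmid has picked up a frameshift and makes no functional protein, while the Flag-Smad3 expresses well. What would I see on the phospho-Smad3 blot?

You would expect the receptor plus Flag-Smad3 lane to look like the Flag-Smad3 plus empty vector lane, with little phospho-Smad3 and no increase due to the receptor plasmid. Constitutively active ALK4 phosphorylates the C-terminal serines of Smad3, and a construct that makes no functional protein cannot add to that phosphorylation.

Could abundant Flag-Smad3 be phosphorylated by the cells themselves and make a dead construct look active? LβT2 cells have their own activin receptors and produce some activin, so a basal band is quite possible, especially on a long exposure. To mislead you, however, it would have to be stronger with the broken plasmid than with empty vector. Both sets of wells receive the same 2 µg of Flag-Smad3 and the same total DNA, and they have the same endogenous signalling. The Flag blot will also reveal any chance difference in expression.

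The straightforward expectation therefore holds. You would see a faint or absent phospho-Flag-Smad3 band, similar in both Flag-Smad3 lanes, with strong Flag bands and even β-actin. The receptor-only lane would match the double empty vector lane, showing at most basal endogenous phospho-Smad3. Across the three experiments, the ratio of phospho-Smad3 to Flag would show no consistent rise with the receptor plasmid, so the construct would fail your check and should be sequenced before any promoter assays.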